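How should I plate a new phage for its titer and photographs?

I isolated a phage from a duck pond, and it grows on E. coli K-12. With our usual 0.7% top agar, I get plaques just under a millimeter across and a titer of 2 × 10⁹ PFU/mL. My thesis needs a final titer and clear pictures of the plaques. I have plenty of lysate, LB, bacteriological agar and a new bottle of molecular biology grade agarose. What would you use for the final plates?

Best answer: Use ordinary agar at 0.3%, which is 3 g per liter of LB, over a 1.5% agar base. Treat your present titer as provisional, because overlays of 0.5–0.75% shrink plaques and can leave the count severalfold too low.

The agarose looks like the better reagent, but at the same low percentage it can give plaques half as wide or smaller, and fewer of them. Its stronger gel probably hinders phage movement. That explanation is an inference, and the effects are not established across many phages, so check yours:

1. Make one dilution series and plate it in 0.2%, 0.3% and 0.5% agar, in duplicate. Run three independent trials.
2. Keep host density, incubation and overlay volume identical. This advice assumes 10 mL overlays, and thinner ones may behave differently.
3. Leave the plates level for 30 minutes at about 20 °C, or longer for 0.2%. Incubate them lid-up if the top layer might slide.
4. Photograph each beside a ruler and measure isolated plaques.
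5. Calculate PFU/mL = plaques ÷ (mL plated × dilution), writing the dilution as a fraction such as 10⁻⁷.
6. Compare log titers and find where a softer gel stops adding plaques. This is the step that matters most. The plateau marks your best recovery under these conditions, although some infectious particles may still go undetected.
7. On that plateau, take the softest overlay that sets reliably and keeps plaques apart. Usually that is 0.3%. For photographs, 0.2% may roughly double the width, so put fewer plaques on each plate.

If you suspect a jumbo phage, with a genome above 200 kb, also include agarose at around 0.15%, which can help with those.

Then stick to your chosen recipe and report it, since neither titers nor diameters compare directly between overlays.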